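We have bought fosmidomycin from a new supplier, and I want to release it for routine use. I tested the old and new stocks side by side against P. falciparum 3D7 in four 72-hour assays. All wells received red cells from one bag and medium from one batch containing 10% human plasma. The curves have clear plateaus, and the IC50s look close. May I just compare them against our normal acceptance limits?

You may. Trouble arises when the lipid source differs between arms. Even 10% plasma blunts fosmidomycin through salvage, probably of geranylgeraniol, so stripping its lipids lowers the IC50 about threefold. Neither stripping nor switching to lipid-rich albumin eliminates salvage.

Your stocks were tested with identical medium and red cells, so lipid supply cannot bias their comparison. Divide the new stock's IC50 by the old stock's within each run, and calculate the geometric mean with its confidence interval. Release the stock if that interval lies inside your limits.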